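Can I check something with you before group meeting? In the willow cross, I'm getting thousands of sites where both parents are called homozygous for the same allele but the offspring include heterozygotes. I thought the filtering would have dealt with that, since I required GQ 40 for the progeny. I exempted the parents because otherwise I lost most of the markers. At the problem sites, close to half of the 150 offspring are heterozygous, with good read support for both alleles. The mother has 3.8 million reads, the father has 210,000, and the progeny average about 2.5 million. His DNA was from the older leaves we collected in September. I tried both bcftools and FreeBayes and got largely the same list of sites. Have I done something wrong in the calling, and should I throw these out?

Don't throw them out. Most are probably good markers at which the father is heterozygous but has been miscalled as homozygous. Half the offspring being well supported heterozygotes is just what you expect from one heterozygous and one homozygous parent.

He has about a twelfth of the reads of an average offspring, possibly because the older leaves gave poorer DNA. With two reads at a heterozygous site, you see only one allele half the time, and with one read you always do. Exempting the parents let those weak calls through, and both callers agree because they have the same thin evidence.

Before the meeting, pull out both parents' allele depths at these sites. I'd expect the mother to be convincingly homozygous and the father to have only a few reads. Also count the markers called heterozygous in each parent, which should show a large deficit on his side. If he is instead homozygous with 15 or more reads at many problem sites, check for a sample mix-up or a different pollen parent.

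For now, keep the progeny filter, apply it to the mother too, and set his weak calls to missing. Infer that he is heterozygous wherever she is confidently homozygous and the offspring fit 1:1, roughly 60 to 90 heterozygotes out of 150. Those markers should fall into paternal linkage groups, and you can drop any that don't. Discarding them all would cost you much of the paternal map.

The lasting fix is to re-extract him from young leaves and sequence two or three libraries, aiming for at least 5 million reads in total. If he's dormant, willow cuttings usually leaf out readily in water indoors once they've had some winter chill.

At the meeting, you can say that the father is undersequenced, the offspring segregate as expected, and you can recover his genotypes from them.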